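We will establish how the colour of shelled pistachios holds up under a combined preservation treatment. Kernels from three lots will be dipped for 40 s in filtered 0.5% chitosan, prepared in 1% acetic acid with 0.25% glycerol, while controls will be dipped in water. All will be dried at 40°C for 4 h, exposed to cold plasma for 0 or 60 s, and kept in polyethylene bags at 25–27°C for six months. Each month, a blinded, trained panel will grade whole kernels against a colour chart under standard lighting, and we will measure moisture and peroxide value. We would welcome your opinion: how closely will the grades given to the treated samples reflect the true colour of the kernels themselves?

A panel grade responds to light returned from the kernel surface, so it combines the pigments of the kernel and its skin with any absorption or gloss from the coating. Chitosan can be faintly yellow, and its amino groups can brown with sugars or the aldehydes from oxidising oil. The coating could therefore, in principle, make a sound kernel look aged.

The size of that effect depends on how much is deposited. A dip in this dilute solution might leave a wet layer roughly 20–100 µm thick. At about 0.75% chitosan and glycerol combined, that dries to a film of around a micrometre or less. Cast chitosan films tens of times thicker are usually transparent and only pale yellow, so this one would have to darken intensely to shift a chart grade on a strongly coloured, naturally variable nut. Drying at 40°C, a minute of cold plasma and dry storage at room temperature are unlikely to achieve that. Nor could such a film hide deterioration: if the treatment gave no protection, fading and browning would show through it, perhaps with a slight sheen.

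The acetic acid could also alter colour, since acid converts green chlorophyll to olive pheophytin and can redden skin anthocyanins. Brief contact and evaporation during drying should keep this modest and superficial. In any case, it would be a real change in the kernel, which the panel would correctly record, as would any bleaching by plasma. The water control simply means that the effects of the dip belong to the whole formulation, acid included.

The grades should therefore reflect the true surface colour of the kernels closely, within the ordinary resolution of a colour chart. The coating's own tint is likely to be well below one grade step throughout the six months, and differences between groups can reasonably be read as differences in kernel colour.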